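# The "inactive" control for IRS661 stimulates mouse pDC cultures

When you block TLR7 with IRS661, the usual 15-mer control (5′-TCCTGCAGGTTAAGT-3′) is expected to be inert. In C57BL/6 bone marrow-derived plasmacytoid dendritic cell (pDC) cultures, it is a stimulus. At 1 µM without agonist, it induces strong IL-6 and moderate IFN-α production, and it also induces IFN-α when combined with only LyoVec transfection reagent.

The usual check misses this. At 1 µM, the 15-mer has little effect on IFN-α driven by influenza virus, polyU or CpG-A, so it remains a reasonable control for that readout. Yet the same dose increases IL-6 responses to virus or polyU. At 5 µM, it reduces polyU-driven IFN-α.

The stimulation occurs with material from different suppliers, including a certified endotoxin-free preparation, so do not count on reordering the same sequence to remove it. The mechanism isn't established.

The 15-mer also acts in vivo. In influenza-infected 129S7 mice, 15 nmol given intranasally raises IL-6 in lavage fluid 8 hours later. Its behavior in human cells, highly purified pDCs or uninfected mice isn't established, so do not assume it is inert there. Other cells in pDC-enriched cultures could be making the IL-6, but the control needs validating either way.

Start with an equimolar, fully phosphorothioated scramble of IRS661, 5′-GCTCCTAGTAGAGATCTCAG-3′. At 1 µM, it leaves IL-6 and IFN-α unchanged in virus-stimulated 129S7 pDC cultures. Whether it outperforms the 15-mer under matched conditions isn't established, nor is its behavior in C57BL/6 cells, without agonist, with polyU or at 5 µM.

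To tell whether it is working, begin by comparing vehicle, the 15-mer and the scramble in your own cells at your working dose, with and without agonist. Include any transfection reagent in the agonist-free wells too. Measure IL-6 and IFN-α at 24 hours, along with every other readout you plan to use. A working control neither raises nor lowers any of them relative to vehicle.

If this check shows that you need another sequence, first try a new scramble lacking the 5′ TGC inhibitory motif, CpGs and guanine runs, and screen two candidates the same way. These design rules aren't established and cannot ensure inertness, since the 15-mer also lacks CpGs and long guanine runs.

Keep a control that matches vehicle throughout. If it inhibits, replace it or retest with both it and IRS661 at a lower dose. If it stimulates, replace it.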